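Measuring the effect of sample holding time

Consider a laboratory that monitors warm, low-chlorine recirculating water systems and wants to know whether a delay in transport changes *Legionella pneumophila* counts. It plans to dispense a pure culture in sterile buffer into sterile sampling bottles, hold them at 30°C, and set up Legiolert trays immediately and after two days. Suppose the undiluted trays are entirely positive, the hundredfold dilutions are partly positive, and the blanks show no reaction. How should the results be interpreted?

A hasty reading of the undiluted trays would conclude that holding made no difference. A saturated tray gives only a lower bound, however, and two such trays can conceal very different concentrations. The comparison must come from the dilutions.

With field samples, saturation would also raise a question of identity. In warm, low-chlorine recirculating plumbing, false positives can fill the trays from one sampling point while another point yields true positives. Randomly chosen positive wells are therefore checked by *L. pneumophila* qPCR at each location. The bottles in this example contain only a pure culture in sterile buffer, and the blanks are clean. Their positive wells can be attributed to the organism that was added, and confirmation would contribute nothing.

The analyst should count the large and small positive wells in each diluted tray, obtain the most probable number from the kit's table, and multiply by 100. The effect of holding should then be reported as the ratio of the two-day value to the initial value, with its uncertainty across replicate bottles.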